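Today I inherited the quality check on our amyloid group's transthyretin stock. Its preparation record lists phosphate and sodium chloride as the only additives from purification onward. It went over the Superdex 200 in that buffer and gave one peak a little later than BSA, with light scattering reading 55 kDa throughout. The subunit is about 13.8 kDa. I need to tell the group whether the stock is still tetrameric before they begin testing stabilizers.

Peaks here arise from ordinary sieving or, apparently, when micelles release large, column-bound prions into detergent-free buffer and dominate the scattering. Labs disagree about that effect, so with detergent-treated prions I would check sedimentation, expecting mostly large particles in late disease but possibly small ones early or after amplification.

My stock has seen only phosphate and salt, so no micelles are present to mislead either measurement. I can divide as usual: 55/13.8 is about four. I will report a tetramer under these conditions.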